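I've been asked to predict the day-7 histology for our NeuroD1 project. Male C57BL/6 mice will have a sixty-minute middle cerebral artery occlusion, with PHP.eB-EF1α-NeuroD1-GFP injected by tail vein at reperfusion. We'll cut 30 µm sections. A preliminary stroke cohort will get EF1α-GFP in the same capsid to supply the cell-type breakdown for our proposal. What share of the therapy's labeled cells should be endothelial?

The breakdown will come from a vector lacking the very ingredient we expect to be biologically active. That assumes a payload has no say in where expression appears. Yet what I count is the end result of entry, expression and cell survival, and either damage or an active payload might affect any of them.

Here the damage is stroke and the payload is NeuroD1. I couldn't reason out their effects, but limited evidence gives the directions. With GFP alone, stroke lifts the day-7 endothelial share from a few percent to about half. With NeuroD1 it is near 1%, and most labeled cells are neurons. Nobody knows why. Our proposal would describe a heavily vascular expression pattern, overstating that share roughly fiftyfold.

So I'll pencil in 1%, and explain that the map must come from the real cargo in stroke mice, however well the reporter's capsid and promoter match. I'll request a NeuroD1-GFP group at the planned dose, route and time, with injured and healthy reporter groups for comparison. We'll collect on days 3 and 7, since early vascular expression fades, and stain GFP with CD31, NeuN, GFAP, Iba1, Olig2 and NeuroD1. I'll count core, peri-infarct and contralateral tissue separately, giving densities as well as percentages.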